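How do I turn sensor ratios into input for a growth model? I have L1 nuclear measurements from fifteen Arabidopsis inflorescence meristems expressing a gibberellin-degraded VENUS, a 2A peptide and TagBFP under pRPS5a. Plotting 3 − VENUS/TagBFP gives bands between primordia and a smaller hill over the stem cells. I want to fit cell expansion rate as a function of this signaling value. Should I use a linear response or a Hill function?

Either fit could credit the stem cells with signaling they do not have, distorting your response curve. With this promoter, VENUS-2A-TagBFP has a lower ratio at the meristem center even when it carries no degron. Subtracting from 3 turns that dip into a hill.

Before fitting, image a matched nondegradable line under your sensor settings. Align the meristems by center and primordia, scale each control to its peripheral median, and average by position to get B(x). Your model input becomes 3 − R/B(x), where R is VENUS/TagBFP, provided 3 still exceeds every ratio. This unvalidated correction assumes the same multiplicative bias in both lines, so show how much it changes your parameters.

Some of the hill may be real. To find out, divide the sensor's mean uncorrected center/periphery ratio by the control's, bootstrap plants from both lines, and look for a quotient convincingly below one. Bands lying where the control is flat can stand as measured. If you have no control yet, leave the center out of any provisional fit.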